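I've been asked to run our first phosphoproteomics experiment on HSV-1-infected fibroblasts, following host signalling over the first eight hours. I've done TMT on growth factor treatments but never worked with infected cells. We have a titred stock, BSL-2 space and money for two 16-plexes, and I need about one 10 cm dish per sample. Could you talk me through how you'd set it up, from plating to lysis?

I'd run a synchronised, high-MOI infection with time-matched mocks and four biological replicates. Take infected cells at 0.5, 2, 4 and 8 h, with a mock at each, giving 32 samples. Put two complete replicates in each plex and treat plex as a batch effect. If you prefer a pooled bridge channel, three replicates of five paired times also fit.

Plate matched, low-passage cells to be just confluent, and count a spare dish. Move them to low-serum medium the night before and save it to add back, since fresh serum would swamp early signalling. Infect at MOI 10, or 20 for somewhat tighter timing if stock allows, in about 2 ml of cold, HEPES-buffered medium, rocking for an hour at 4°C. Wash cold, add the saved medium at 37°C and call that time zero. This makes entry behave more like your growth factor pulses, but cells can still start viral expression hours apart, so later samples will mix stages. Running at 39°C can narrow that spread, but I'd hold a steady 37°C here because heat would alter the signalling you're measuring.

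Chilling and rewarming affect kinases, so mocks need identical handling. If the first minutes matter most, use a 15 to 30 minute adsorption at 37°C instead and accept looser timing. Crude stock also carries serum and cell debris, so pellet the virus through a sucrose cushion and retitre, or give mocks an equivalent uninfected cell preparation.

Stagger dishes so each is harvested on time. Rinse quickly with ice-cold PBS, scrape into about 0.5 ml of hot 2 to 5% SDS in TEAB with phosphatase inhibitors, and heat at 95°C for ten minutes. Agree the inactivation step with your safety officer, then sonicate and clean up by SP3 or S-Trap.

Pilot it before spending the labels. Look for over 90% ICP4-positive cells at 3 to 4 h, blot phospho-ERK and phospho-Akt to see when mocks settle, and confirm you recover at least 100 to 200 µg per dish. Keep about 5% of each labelled pool for total proteome, because HSV-1 degrades some host proteins. Search human and viral sequences together, and remember that viral US3 can masquerade as Akt in kinase motif analysis.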